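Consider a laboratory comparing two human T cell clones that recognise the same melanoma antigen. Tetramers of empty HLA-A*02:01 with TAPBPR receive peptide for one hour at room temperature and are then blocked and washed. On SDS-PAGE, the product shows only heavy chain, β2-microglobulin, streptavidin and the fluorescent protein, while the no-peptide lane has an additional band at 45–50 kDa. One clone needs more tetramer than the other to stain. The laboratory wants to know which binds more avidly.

A hasty verdict that the short incubation had spoiled the reagent would discard a valid comparison. That concern belongs to preparations in which TAPBPR stays bound, notably mouse H-2Dd after only an hour with peptide. There, the chaperone survives washing and raises the concentration needed for staining. The remedy is overnight loading at 4 °C with a tenfold peptide excess.

Here, the gel settles the matter. The band at 45–50 kDa is TAPBPR, visible in the control and absent from the product. This fits the ability of HLA-A*02:01 to release it within an hour. The batch can be used as it stands, and the comparison follows the standard procedure.

1. Harvest both clones at the same interval after stimulation, since recent activation changes surface receptor levels.
2. Dilute the tetramer serially over a range that runs from background to saturation. Prepare an irrelevant-peptide tetramer at the same concentrations.
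3. Stain equal cell numbers in replicate under identical conditions, wash them, and record the median fluorescence of viable single cells.
4. Subtract the irrelevant-tetramer signal at each concentration.
5. Fit each curve to F = Fmax × c^h / (EC50^h + c^h), where F is corrected fluorescence, Fmax is the plateau, c is tetramer concentration and h describes steepness. The EC50 is the concentration giving half-maximal staining. Extend the range if either curve fails to level off.
6. Measure T cell receptor and CD8 expression in separate wells, because both influence tetramer binding.
7. Repeat on independent days, and report the ratio of EC50 values with its uncertainty.

The clone with the reproducibly lower EC50 has the higher apparent avidity. As with any tetramer titration, this describes multivalent binding to whole cells and does not directly give the affinity of a single receptor. No reloading or correction for residual chaperone is required.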